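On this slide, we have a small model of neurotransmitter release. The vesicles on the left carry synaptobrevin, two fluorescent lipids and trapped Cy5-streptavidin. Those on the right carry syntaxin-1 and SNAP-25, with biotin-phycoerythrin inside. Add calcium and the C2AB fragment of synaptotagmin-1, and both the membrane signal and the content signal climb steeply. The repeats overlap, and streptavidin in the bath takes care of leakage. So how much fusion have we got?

You cannot tell yet. Move the lipid dyes and Cy5-streptavidin to the right, move phycoerythrin to the left, and both signals may shrink substantially with the very same proteins. Repeats and leakage protection never test that choice.

So build both versions. Match their sizes, protein incorporation, lipid concentrations and probe spectra, and run them side by side from independent preparations. Show both. If they disagree beyond preparation noise, neither curve can be quoted as the extent of fusion, and averaging will not rescue you. If they agree, go on to calibrate.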